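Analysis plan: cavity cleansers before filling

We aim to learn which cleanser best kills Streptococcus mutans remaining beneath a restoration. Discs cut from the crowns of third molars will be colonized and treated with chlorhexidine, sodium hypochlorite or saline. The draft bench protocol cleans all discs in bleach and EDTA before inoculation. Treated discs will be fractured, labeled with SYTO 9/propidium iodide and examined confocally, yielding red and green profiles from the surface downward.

The bleach cleaning will be dropped. Hypochlorite damages collagen irreversibly, and EDTA adds to the erosion, after which dentin alone may take up red stain. Since this diminishes below the surface, every cleanser could seem to kill in a gradient. Discs will instead be cut under saline, sonicated in 17% EDTA just long enough to open the tubules, and washed in ultrapure water.

The hypochlorite arm will still be exposed, so we anticipate that its red share of total fluorescence may exaggerate its effect. Subtracting the undamaged saline arm would leave that bias intact. The supporting observations are few and concern roots, so we will check crown dentin by giving uninoculated discs each cleanser and recording equal depths at fixed settings. Untreated discs, with and without streptococci, will complete the controls.

Only red cocci resolved inside tubules will count as killed. This criterion must return almost nothing on uninoculated discs. We will then report killed area together with green survivors inside it as exploratory endpoints, accounting for donor tooth. Should the criterion fail, fluorescence will be labeled confounded and cleansers ranked by viable counts.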